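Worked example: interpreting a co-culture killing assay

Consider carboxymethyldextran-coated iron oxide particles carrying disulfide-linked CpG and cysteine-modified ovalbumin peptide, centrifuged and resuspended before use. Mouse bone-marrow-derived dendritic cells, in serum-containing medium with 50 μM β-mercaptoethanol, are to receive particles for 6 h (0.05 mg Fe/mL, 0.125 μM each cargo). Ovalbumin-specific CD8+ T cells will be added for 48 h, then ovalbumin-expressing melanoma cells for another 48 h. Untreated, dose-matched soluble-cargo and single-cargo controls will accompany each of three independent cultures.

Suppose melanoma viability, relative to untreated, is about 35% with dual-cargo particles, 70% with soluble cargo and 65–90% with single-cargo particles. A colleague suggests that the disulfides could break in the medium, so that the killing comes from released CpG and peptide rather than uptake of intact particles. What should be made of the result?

The colleague's suggestion is chemically reasonable. β-Mercaptoethanol at 50 μM is nominally in 400-fold excess over each cargo, and dendritic cells release thiols of their own. Much of the added thiol will oxidise or exchange with the medium's cystine, so release is unlikely to be immediate, but some cleavage over hours to days is plausible.

The question is whether release could produce the observed difference. Even complete cleavage would supply only 0.125 μM of each free cargo, which is what the soluble control receives from the outset. That control leaves 70% viability, against 35% with dual-cargo particles. Release into the medium would therefore move the particle result towards 70%, and cannot by itself explain roughly twice the loss of viability. Slow release might protect the peptide from serum proteases, but that would still be a benefit of attachment, and uptake is the likelier explanation in such actively endocytic cells. Centrifugation before use also limits carryover of unbound cargo.

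A second possibility is that the carrier harms the melanoma cells or stimulates the culture independently. The single-cargo particles contain the same carrier and leave up to 90% viability, so its effect alone appears small. It would have to cooperate strongly with both freed cargos to close the gap, and nothing here points to that. Bare particles mixed with both soluble cargos would test this if a stricter mechanistic claim were needed.

The result stands as evidence that dual-cargo particles produce more killing than the same dose of soluble cargo or either single-cargo particle, most likely through more effective delivery of antigen and adjuvant to dendritic cells. Some extracellular cleavage may occur, but the soluble control already shows about how much it could achieve. The assay does not establish that every linkage survives until uptake, and the conclusion does not require that.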